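Von Willebrand factor sticks at its exit sites when labelling antibody is present during secretion. Add an actin-disrupting drug, and the cells' granules fuse with each other much more, probably because trapped cargo holds up membrane retrieval. The drug alone has no such effect.

Likewise, the fluorescent histone in the FUCCI-4 cell cycle reporter can slow the growth of human U2OS cells, possibly by upsetting chromatin, so their timing is no longer native. Both tools contribute to the result they record.

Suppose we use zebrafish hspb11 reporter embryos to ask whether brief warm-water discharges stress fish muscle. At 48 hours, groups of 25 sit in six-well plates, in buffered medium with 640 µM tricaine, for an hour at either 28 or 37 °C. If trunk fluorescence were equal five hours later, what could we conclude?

Look for an observational aid that acts on the responding tissue.

| Case | Aid | Process altered | Misreading |
|---|---|---|---|
| Secretion | Antibody | Cargo release | The drug suffices |
| Cell cycle | Histone label | Proliferation | The cells are naturally slow |
| Embryos | Tricaine | Muscle activity | Warming causes no stress |

We could conclude nothing about freely moving fish. Mild heat seems to activate this reporter by making muscles work harder, and tricaine during the heating hour is enough to give a false negative.

As with the antibody, apply the aid after the event. Repeat with heated and unheated groups, each with and without tricaine, at 20–30 embryos apiece. Expect a heated-to-control ratio above one only in the unanaesthetised pair, which should first be immobilised at imaging, 4–5 hours after heating.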